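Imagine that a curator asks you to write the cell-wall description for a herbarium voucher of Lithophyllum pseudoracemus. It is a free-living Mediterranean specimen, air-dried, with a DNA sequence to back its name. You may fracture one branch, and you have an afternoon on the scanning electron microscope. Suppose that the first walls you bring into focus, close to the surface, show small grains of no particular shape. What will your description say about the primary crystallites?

Most of us would photograph a few more surface cells and write, "Granular, rhomboidal plates absent." But that turns an observation about one tissue into a claim about the whole plant. In this species, as in Mediterranean L. racemus, the epithallus at the surface often has irregular grains or rods, and the perithallus has ill-defined rhomboids or granules. Yet the basal tissue of that very specimen, the hypothallus, has neatly packed rhomboidal plates. Your sentence could deny the voucher a trait that, together with radial rods, supports its place in the Lithophylloideae.

So begin with the standard walls, those of the epithallus and underlying meristem, and accept any clear rhomboids. Attend to the outer layer, parallel to the cell membrane, and leave the radial rods inside it for a separate sentence. Get a face-on view, because plates turned sideways pass for rods.

If the shapes are still unclear, hunt for an old conceptacle, a reproductive chamber, with prostrate cells growing across it. That is secondary hypothallus, and its plates measure roughly 0.3 to 0.4 micrometres. Failing that, try the original basal layer. If your break reveals neither, say so.

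Because laboratories get differing results, check the contrast on this voucher and a few other named specimens. Photograph walls between adjacent filaments in all three tissues on each fracture, at equal magnification. Cover the tissue labels, score the images, and tally the clear rhomboids by tissue.

Is going to the hypothallus sure to work? No. It is the first thing worth trying, but it isn't an established way to classify more accurately. What you can rely on is that unclear shapes in one tissue don't prove absence throughout the specimen, and that comparing vouchers tissue for tissue keeps anatomy from being read as taxonomy. Write your description with a separate statement for each tissue you saw.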